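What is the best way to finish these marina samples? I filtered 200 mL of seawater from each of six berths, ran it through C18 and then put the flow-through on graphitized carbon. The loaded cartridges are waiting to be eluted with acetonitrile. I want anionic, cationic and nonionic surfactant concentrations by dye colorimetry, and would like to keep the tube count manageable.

Keep the two eluates apart, run all three assays on each, and sum the results afterwards. One shared vial would save tubes, but it would remix the anionics caught mainly on C18 with the cationics caught mainly on carbon. Anionics can suppress most or all of the cationic color, while cationics exaggerate nonionics in the cobalt thiocyanate test.

Use 8 mL of acetonitrile per cartridge, blow dry with nitrogen and dissolve each residue in a measured 4 mL of ultrapure water. That covers 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics. Don't skip any, as the sorting is only partial.

Subtract the matching cartridge blank from each absorbance, divide by the calibration slope and multiply by any extra dilution. Each berth's value for a class is then (C₁V₁ + C₂V₂)/V_sample, where C and V are extract concentrations and volumes.

Before believing a cationic zero, spike a replicate extract. Recoveries are not well established, so also process a mixed standard in salt water.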